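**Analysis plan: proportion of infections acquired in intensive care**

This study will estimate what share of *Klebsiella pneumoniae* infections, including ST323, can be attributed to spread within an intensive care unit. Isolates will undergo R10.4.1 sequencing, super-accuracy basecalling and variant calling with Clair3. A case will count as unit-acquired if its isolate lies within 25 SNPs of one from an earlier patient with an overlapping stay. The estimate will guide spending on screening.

Sites absent from Clair3's output will be checked with a second caller before being scored as reference. In ST323, `--haploid_precise` silently excludes some well-supported SNPs that Clair3 classes as heterozygous. Such omissions could pull a pair below 25 SNPs and inflate the acquired proportion.

Read mapping at approximately 100× will be the primary analysis. Several alignments, including ST323, will be processed with PACU and with Clair3 both with and without that option. Positions passed by PACU but classed as heterozygous will be assessed for depth, mapping quality and strand-specific base counts.

If omissions are found, the first correction attempted will be a recount, in every isolate, of all positions proposed by either caller in any isolate. Restoration will require dominance on both strands, normal depth and unique mapping. Equivocal bases will be coded N.

Because neither mapping nor assembly is uniformly superior, both will be validated against Illumina on a subset. Links near the threshold will be reviewed using polished assemblies, and the proportion will be calculated after that review.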